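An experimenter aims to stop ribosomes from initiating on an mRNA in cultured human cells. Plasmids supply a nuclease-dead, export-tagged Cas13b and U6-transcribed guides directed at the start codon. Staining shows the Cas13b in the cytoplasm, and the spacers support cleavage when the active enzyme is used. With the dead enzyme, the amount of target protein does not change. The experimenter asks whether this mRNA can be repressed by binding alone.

A quick verdict of "binding cannot repress this mRNA" would wrongly assume that enough guide had reached it.

**Question 1. Why do the staining and cleavage results not settle the matter?**

Staining locates only the protein. Guides made from U6 are predominantly nuclear, and a cytoplasmic supply sufficient for cutting can be inadequate for continuous blocking.

**Question 2. What should be built instead?**

Build a U1 cassette, which yields capped guides that leave the nucleus. Join the human U1 promoter (about 400 bp), a starting adenosine, the 30-nucleotide spacer, the direct repeat, the native downstream region (about ten nucleotides) and the U1 3′ box for end processing. Remove all the snRNA body, including stem-loop 4 and the Sm site, because the Sm site triggers re-import. Use the same Cas13b.

**Question 3. How should the change be checked?**

Test matched spacers from both promoters, each against its own non-targeting guide, since evidence for blocking is limited to PspCas13b and largely to reporters. Locate guides by RNA FISH with Cas13 present, because unbound U1 guides appear unstable.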